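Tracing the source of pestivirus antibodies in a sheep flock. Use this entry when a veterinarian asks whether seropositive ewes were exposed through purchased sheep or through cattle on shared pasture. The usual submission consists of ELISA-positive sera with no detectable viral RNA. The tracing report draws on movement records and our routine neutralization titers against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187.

1. Before tracing, retitrate in parallel with genotype 2 CSFV added, preferably Diepholz and Catalonia01, plus the CSFV-related Italian ovine pestivirus if obtainable. Sheep infected with that virus can neutralize genotype 1 Alfort/187 less well than BDV, sending you after the wrong source.
2. Compare each species' highest titer, because averaging genotypes dilutes the signal. Trace BDV only if it leads everything fourfold.
3. If genotype 2 exceeds BDV and BVDV at least fourfold, suspect a CSFV-related virus. Contact the veterinary authority, because serology cannot exclude CSFV itself.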